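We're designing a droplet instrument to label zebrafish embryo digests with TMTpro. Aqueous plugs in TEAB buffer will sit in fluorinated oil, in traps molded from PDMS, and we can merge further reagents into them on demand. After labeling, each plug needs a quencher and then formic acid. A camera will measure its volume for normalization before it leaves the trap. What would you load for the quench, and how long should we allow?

Before borrowing the kit instructions, consider that they were written for a vessel with tolerant walls and air above the liquid. In a confined space made of something else, side effects that nobody would notice at the bench can move the sample or alter its surroundings.

For you, gas in a trap could split or dislodge a plug, and discolored walls could confuse the camera. You might lose an embryo's digest, or normalize it to the wrong volume.

Both bubbles and darkening can occur in PDMS chips when the standard TMT quencher, hydroxylamine, is followed by formic acid. That is a qualitative finding from a single platform, and acid-driven breakdown of hydroxylamine is only a candidate cause. Your oil may shield the walls, so I can't say that it will happen to you, but I wouldn't rely on that protection.

Start with Tris, which avoids the problem in chambers even with TEAB and 5% formic acid. Merge in one third of a plug volume of 200 mM Tris, pH 8, allow an hour with agitation, and then double the volume with 10% formic acid. Size the traps for about 2.7 times the labeling volume. Finally, image peptide-free plugs through the whole Tris sequence, and proceed if the traps remain clear and free of bubbles.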